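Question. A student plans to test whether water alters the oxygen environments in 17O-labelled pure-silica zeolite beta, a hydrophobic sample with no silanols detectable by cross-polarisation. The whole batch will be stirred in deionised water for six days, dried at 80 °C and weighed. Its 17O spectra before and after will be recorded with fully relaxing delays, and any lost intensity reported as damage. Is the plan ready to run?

Model answer. Changed relaxation times could distort the intensities, but the fully relaxing delays dispose of that worry.

The weakness is that a label is trusted to stay put because its host repels the surrounding liquid. Repelling bulk liquid does not exclude every molecule, and the few that enter can break and remake bonds, leaving the same structure built from different atoms.

Here deionised water would supply 16O and carry off 17O. The signal would fall, and the student would report damage in a framework that might be sound.

The plan is therefore not ready. In pure-silica FER, MFI and CHA, a week of stirring at room temperature can replace roughly 10–50% of the oxygen, while diffraction and 29Si spectra may barely change. Beta should be suspected of the same, though its rate needs measuring. Keep most of the batch dry, and give a small portion the full six days with identical stirring and drying. Compare its short-flip-angle 17O intensity per milligram with that of untreated powder. Assess damage separately by 29Si NMR and diffraction. A fall well beyond several per cent, with those unchanged, would indicate exchange.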